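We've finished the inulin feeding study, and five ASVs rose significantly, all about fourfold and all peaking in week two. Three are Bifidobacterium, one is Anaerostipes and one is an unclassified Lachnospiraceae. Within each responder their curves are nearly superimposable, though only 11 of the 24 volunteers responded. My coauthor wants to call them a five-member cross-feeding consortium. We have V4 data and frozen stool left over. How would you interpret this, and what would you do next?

I'd call them five co-responding ASVs. Cross-feeding is plausible, since bifidobacteria ferment inulin to lactate and acetate, which Anaerostipes can convert to butyrate. However, matching curves could equally reflect independent use of inulin or a shared shift in proportions. You may also have fewer than five organisms, because one Bifidobacterium genome can carry differing 16S copies.

I'd work in this order.

- BLAST all five against whole genomes of their taxa and close relatives. Ratios alone can't count organisms, since separate ones can track tightly and gene copies can drift in ratio as strains shift. Provisionally merge covarying ASVs that match separate loci in one genome exactly, checking read ratios against copy ratios. Keep those matching distant taxa separate. If no genome holds both of two close variants, report counts both ways, as drafts often collapse copies and your strains may be unsequenced.
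- Run total 16S, Bifidobacterium and Anaerostipes qPCR to confirm growth per gram of stool.
- Compare baseline carriage in the 11 responders and 13 nonresponders, who may simply lack these organisms. Report effects across all 24, since testing only selected responders is circular.
- Shotgun sequence baseline and week two samples to resolve strains and look for fructan utilisation and butyrate genes. Faecal lactate and short-chain fatty acids add only modest support, as most is consumed or absorbed.

To claim cross-feeding, grow isolates alone and together on inulin, and test the putative consumers on spent Bifidobacterium medium. Stool frozen without cryoprotectant may yield few viable anaerobes, so you may need fresh donations. For this paper, “a coordinated response consistent with cross-feeding” is defensible.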